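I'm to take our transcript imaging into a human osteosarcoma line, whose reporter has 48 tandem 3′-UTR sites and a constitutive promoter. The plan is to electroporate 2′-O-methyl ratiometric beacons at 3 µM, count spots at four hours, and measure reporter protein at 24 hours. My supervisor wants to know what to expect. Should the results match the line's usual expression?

The reference condition here already contains a reagent that touches the process under study. Cells can respond to such a reagent without looking ill, and then the reference is a treatment. Bafilomycin, added to measure cellular recycling, itself boosts an initiation signal in fed cells, probably via reactive oxygen, so they make a falsely high baseline.

My loaded cells could be like those fed cells. In a fibrosarcoma line with 96 sites, beacons at 1.6 µM or above raise mRNA and protein by 24 hours, probably by stabilising transcripts. A hamster ovary line doesn't respond. With new cells and a shorter array, I can only suspect that 3 µM will overstate expression.

I'll say so, and propose a pilot spanning 0.05-5 µM. FISH matching should show where detection levels off, which in fibrosarcoma is well below the perturbing dose. It can't reveal added RNA, so I'll also compare quantitative RT-PCR and flow cytometry with beacon-free electroporated cells at both readout times. Starting around 0.4-0.8 µM, we'll adopt the lowest plateau dose that leaves expression alone.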